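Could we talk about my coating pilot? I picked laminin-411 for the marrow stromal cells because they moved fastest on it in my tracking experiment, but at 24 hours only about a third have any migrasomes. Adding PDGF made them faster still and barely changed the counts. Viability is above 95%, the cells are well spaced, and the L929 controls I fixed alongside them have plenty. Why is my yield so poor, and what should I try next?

I suspect choosing the coating for speed. Marrow stromal cells also make migrasomes while stationary, as their edges pull back and leave anchored fibres, so the fastest coating need not yield most. The PDGF result suggests speed isn't limiting, and the L929 controls argue against a processing problem.

I'd drop PDGF and compare these coatings using one cell suspension, fixing at 12 and 24 hours:

- Poly-L-lysine at 5 µg/cm² (0.2 mL of 50 µg/mL covers 2 cm²) is my first choice. It tends to give more per cell than laminins or fibronectin in these cells, probably by anchoring fibres more firmly. Check the gain in yours.
- Fibronectin at 5 µg/cm² for an hour at 37 °C is an option if you need migration trails or a physiological matrix.
- Laminin-511 or 521 at 5 to 10 µg/mL gives stronger adhesion if you need a laminin, though not necessarily more migrasomes.
- Your current laminin-411 provides the reference.

Score fibre number and length alongside migrasomes, which you can start on your existing images. Include stationary cells and each cell's whole perimeter. Few or short fibres support poor anchorage. For crawling cells, also check track straightness, since those that turn often leave fewer migrasomes. Choose the coating by migrasomes per cell, including zeros.

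If fibres are plentiful but bare on every coating, the cells may be modest producers, and a third positive could be reasonable for primary cells. Try another donor or an earlier passage, then scale up the area imaged. TSPAN4 overexpression is the fallback if yield matters more than native behaviour.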